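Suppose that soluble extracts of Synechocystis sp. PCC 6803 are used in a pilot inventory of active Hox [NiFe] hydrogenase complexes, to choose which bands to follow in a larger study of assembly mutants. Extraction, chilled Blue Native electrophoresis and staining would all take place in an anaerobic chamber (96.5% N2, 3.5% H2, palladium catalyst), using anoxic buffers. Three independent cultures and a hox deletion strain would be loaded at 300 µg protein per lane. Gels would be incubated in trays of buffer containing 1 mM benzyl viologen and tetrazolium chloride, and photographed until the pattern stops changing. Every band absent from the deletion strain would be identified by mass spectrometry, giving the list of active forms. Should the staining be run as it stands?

Let's follow the electrons. They go from hydrogen through Hox to benzyl viologen, and then to tetrazolium, which leaves a red precipitate. Oxygen would interfere, but you've excluded it throughout. Native pigments, Coomassie and unrelated reductases could give misleading bands, but the deletion lane covers those. Electrophoresis could break up complexes, though that is tolerable when you're choosing bands to follow under the same conditions.

What about bands that never appear? This stain works readily with abundant uptake hydrogenases, which have a high affinity for hydrogen, and it is often run in hydrogen-saturated buffer. You have a scarce, bidirectional enzyme, perhaps divided among minor subcomplexes, and its only substrate supply is the chamber gas.

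Saturated buffer holds about 0.8 mM hydrogen, so 3.5% gives you at most about 28 µM. That is no longer safely saturating for every form. It also moves the hydrogen couple at pH 7 from about −414 to −370 mV, close to benzyl viologen at roughly −360 mV. Tetrazolium pulls the reaction forward by reoxidising the viologen, so I'd still expect the strongest band to stain. But that also keeps the mediator oxidised, and any Hox in an inactive resting state needs reduction before it will turn over. The gel has separated it from the NADH and ferredoxin that would help in the cell, leaving it largely dependent on that dilute hydrogen.

Could waiting make up the difference? It would if weak forms simply ran slowly and indefinitely. It won't if they fail to activate, or decay before depositing visible formazan, and in either case the pattern would still stop changing. Loading 300 µg helps with scarcity but not with activation. Three cultures could all miss the same form, and neither the deletion strain nor mass spectrometry of visible bands would reveal the omission. I can't say that a form will be lost, but any that is would be left out of the whole mutant study.

So I would change the staining step. Keep extraction and electrophoresis in the chamber, then seal the gels, deletion lane included, in a vessel of hydrogen-saturated stain under 100% hydrogen, gassed safely outside the chamber and away from the catalyst. Choose your bands from those gels.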